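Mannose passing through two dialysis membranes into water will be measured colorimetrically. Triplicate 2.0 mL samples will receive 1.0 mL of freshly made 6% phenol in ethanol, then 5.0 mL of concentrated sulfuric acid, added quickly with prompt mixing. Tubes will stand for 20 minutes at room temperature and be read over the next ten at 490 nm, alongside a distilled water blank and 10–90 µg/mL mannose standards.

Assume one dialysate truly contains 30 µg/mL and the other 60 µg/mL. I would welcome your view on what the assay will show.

Your two samples will put 60 and 120 µg of mannose into their tubes, and the top standard 180 µg, or about 1 µmol. Against that, you add 60 mg of phenol, roughly 640 µmol, and a vast excess of acid, so neither reagent can run out. I would roughly estimate absorbances of 0.5–0.7 and 1.0–1.4 for the samples in a 1 cm cell. The top standard could approach the limit of a basic photometer, but any flattening would show in your curve, and both samples lie well below it.

The ethanol deserves a thought, because the reaction relies on heat from diluting the acid. Adding 5 mL of acid to 2 mL of water releases a few kilojoules, enough to bring the mixture to around 100°C or more. Some ethanol may boil off, so use roomy tubes in a hood and guard against spitting. Even evaporating all of it would take only about 0.7 kJ, and any effect on colour yield or volume is shared by the standards.

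You might also wonder whether colour is still changing as you read. It forms mainly in the first few minutes, while the mixture is hot, and is then ordinarily stable for hours. Drift between minutes 20 and 30 should be a few percent at most, equivalent to perhaps 1–2 µg/mL, against a difference of 30 µg/mL between your samples. Reading order should therefore matter very little.

You should see yellow-orange colour in both, with the stronger dialysate giving about twice the blank-corrected absorbance of the weaker. Against mannose standards and a water blank taken through the same procedure, they should read close to 30 and 60 µg/mL, within roughly 5–10%.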